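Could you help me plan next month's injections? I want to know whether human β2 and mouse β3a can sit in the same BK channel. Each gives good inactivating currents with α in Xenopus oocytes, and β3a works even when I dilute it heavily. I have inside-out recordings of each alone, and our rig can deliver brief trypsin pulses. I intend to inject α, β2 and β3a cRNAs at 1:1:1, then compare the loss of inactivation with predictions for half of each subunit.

Your equal doses of human β2 and mouse β3a will probably give currents resembling β2 alone. In competition, β2 has an advantage of roughly fourfold or more, however potent β3a is by itself, so predictions for half of each would start from the wrong composition.

Keep β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Make the cRNAs in parallel and use the same stocks and oocyte batch throughout. Convert the injected amounts, Q2 and Q3, into an effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is one advantage factor shared by all mixes.

Digest each patch completely and divide steady current by its final value to get f. Fit the single-β controls with f = [1 − exp(−t/τ)]^n, checking that n is near four. With a = exp(−t/τ2) and b = exp(−t/τ3), random mixing predicts f = [1 − pa − (1 − p)b]^4, whereas segregation predicts f = p(1 − a)^4 + (1 − p)(1 − b)^4.

Fit each model across all four ratios with only s free. Favor the one whose residuals stay small at every ratio.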